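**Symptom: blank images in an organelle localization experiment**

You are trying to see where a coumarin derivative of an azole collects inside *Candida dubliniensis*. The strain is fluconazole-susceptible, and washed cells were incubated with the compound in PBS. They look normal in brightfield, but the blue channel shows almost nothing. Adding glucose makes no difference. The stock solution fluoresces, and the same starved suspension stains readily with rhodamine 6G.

Suspect the buffer first. Conditions that admit rhodamine need not give visible azole staining, which appears to require growth rather than energy alone. Add 1 µM compound straight to a growing YPAD culture and rinse after two hours. This remedy comes from limited *C. albicans* evidence, so compare susceptible and high-efflux controls in YPAD and both buffers. Avoid chasing signal with longer incubations, since the compound's drug activity can drive extra uptake, probably through compromised membranes. For localization past two hours, choose a less potent enantiomer.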